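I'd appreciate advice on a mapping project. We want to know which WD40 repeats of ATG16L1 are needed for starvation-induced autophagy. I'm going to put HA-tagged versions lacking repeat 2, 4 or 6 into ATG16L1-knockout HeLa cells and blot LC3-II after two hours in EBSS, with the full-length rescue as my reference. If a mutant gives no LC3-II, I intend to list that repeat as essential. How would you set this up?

Add a construct lacking the entire WD40 domain, because it decides what a blank lane means. In this system, single-repeat deletions essentially abolish canonical LC3 lipidation, whereas the whole-domain deletion permits it. The leftover partial propeller may misfold or obstruct FIP200 binding.

Make stable lines of all five constructs, and carry parental and knockout cells along. Since results differ between labs, check your lines by blotting ATG16L1 and LC3-II at 0, 1 and 6 hours of starvation, with and without bafilomycin.

Replace your two-hour endpoint with LC3-II and p62 blots at 0, 1, 3, 6, 9 and 12 hours in EBSS. Whole-domain deletion delays induction by hours, so an early sample alone would make that line look inactive too. It also lowers basal long-lived protein degradation to roughly the knockout level, so compare all lines, unstimulated, by azidohomoalanine pulse-chase in three independent experiments.

Expect late lipidation without the domain and almost none in the repeat mutants. With that pattern, report the deletions as disruptive, and leave repeats 2, 4 and 6 off your essential list.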